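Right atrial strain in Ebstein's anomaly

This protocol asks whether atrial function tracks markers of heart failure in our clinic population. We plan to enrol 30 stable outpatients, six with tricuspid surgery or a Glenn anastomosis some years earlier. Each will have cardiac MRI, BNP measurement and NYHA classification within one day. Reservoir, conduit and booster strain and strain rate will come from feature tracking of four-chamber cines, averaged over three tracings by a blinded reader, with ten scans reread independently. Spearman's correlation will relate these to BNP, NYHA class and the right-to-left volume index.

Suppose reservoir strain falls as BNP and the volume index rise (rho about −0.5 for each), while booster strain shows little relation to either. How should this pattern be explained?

Let's start with the sum: reservoir strain is approximately conduit plus booster strain. As a rough illustration, 25% might split into 15% passive emptying and 10% contraction. If a sicker patient has 17% with the same booster, conduit strain has fallen to 7%. That fits an atrium that is already stretched, with poorer annular descent and ventricular filling, but still contracts.

Could the six operated patients produce this? Scarring can reduce strain, and a Glenn diverts roughly a third of venous return. But if we put all six at the extreme of both rankings, with no relation within either group, we get a rho of magnitude about 3 × 0.2 × 0.8, or 0.48. Surgery would therefore need almost perfect separation on both variables. That is unlikely in stable outpatients, particularly as repair tends to shrink the right heart, which would weaken the volume correlation. We can confirm this in the 24 unoperated patients.

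Next we have geometry, since atrial size enters both strain and the volume index. The same 20 mm of wall lengthening gives 20% strain on a 100 mm contour and 13% on 150 mm. That could explain a fair part of the volume correlation, but BNP is measured independently and points the same way.

Finally, booster strain is small and brief, lasting roughly 100–150 ms, or three to five frames. Tracking error of two or three points weighs more heavily on it, and with 30 patients a rho near zero is uncertain by about ±0.36. We could miss a modest relation.

We should read the pattern as declining reservoir function, probably mainly through its passive component, accompanying greater right heart dilatation and wall stress, with active contraction relatively maintained. Conduit strain should then also correlate negatively. Reservoir strain tracks severity here, although this does not show that atrial dysfunction causes the heart failure.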